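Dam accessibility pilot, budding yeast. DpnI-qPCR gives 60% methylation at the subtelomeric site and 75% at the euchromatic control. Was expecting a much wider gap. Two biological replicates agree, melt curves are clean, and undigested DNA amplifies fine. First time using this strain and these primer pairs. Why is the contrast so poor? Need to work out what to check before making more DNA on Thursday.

My best bet is that Dam has been too abundant or present for too long. Methylation accumulates, and silent chromatin only slows it, so the control plateaus while the protected site catches up. The other main possibility is that this site isn't very silent. Agreeing replicates and clean melts don't exclude either.

What to check, in order of likelihood:

1. Exposure may be too high. If Dam is inducible, sample at 0, 15, 30, 60 and 120 minutes and compare initial rates. High methylation at time zero would mean leakiness. With a GAL promoter, pre-grow in raffinose and add galactose only at time zero, since continuous growth in galactose gives Dam generations to reach protected sites. Uninduced expression may even be enough, while constitutive Dam would need a weaker promoter.

2. The site may be poorly silenced. Native subtelomeric silencing is patchy and fades within a few kilobases, and Y′ elements are largely unsilenced. Compare the GATC position with published Sir3 ChIP data, confirm the strain's SIR genotype and add a site within HML or HMR.

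3. The primers may be reporting something else. Subtelomeric repeats can give identical products with a single melt peak. Check uniqueness against this strain's genome, run dilution curves and count the GATCs. Each amplicon should span just one, since any cut destroys the template.

4. Digestion or normalisation may be off. The two values correspond to 40% and 25% uncut, only about 0.7 cycles apart. Normalise to an amplicon without a GATC and spike in Dam-methylated plasmid, which should be over 95% cut. If it isn't, you need cleaner DNA or more DpnI. DpnI also cuts hemimethylated DNA poorly, so 75% could already be the ceiling in dividing cells.

Before Thursday, you can do the sequence checks, then test digestion and HMR on leftover DNA. Good protection at HMR would implicate your subtelomeric site, whereas high methylation there would point to overexposure or defective silencing.

On Thursday, run the time course with a no-Dam control and, ideally, a sir3Δ strain. If that's unavailable, several generations in 5 mM nicotinamide will relieve silencing. The same site with and without silencing is your cleanest measure of protection.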